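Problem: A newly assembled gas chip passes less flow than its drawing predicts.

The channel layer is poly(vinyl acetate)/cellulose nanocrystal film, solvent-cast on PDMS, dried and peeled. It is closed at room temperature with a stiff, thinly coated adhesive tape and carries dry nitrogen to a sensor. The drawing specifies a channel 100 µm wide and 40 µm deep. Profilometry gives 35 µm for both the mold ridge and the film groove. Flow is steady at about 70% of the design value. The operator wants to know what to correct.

Likely cause: The mold ridge is lower than drawn, and the film has copied it faithfully.

Low flow in this composite can have another cause. When cast layers are soaked and thermally bonded, the softened channels keep only about a quarter to a half of their depth. Such devices need the dried film pressed on its mold at 90 °C for one hour before demolding. This chip, however, is taped at room temperature and carries dry gas. It never goes through that softening, so the profilometer depth is the right starting point and ordinary casting is suitable.

Remedy:

1. Confirm the ridge height and groove depth at several positions along the channel. A local low spot can add appreciable resistance.
2. Recalculate with the measured depth. Use ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], where ΔP is pressure drop, μ is viscosity, L is length, Q is flow, w is width and h is height. For nitrogen, this form applies when the pressure drop is small relative to the absolute pressure.
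3. Compare the two geometries. At fixed pressure, flow scales as h³(1 − 0.63h/w). Going from 40 to 35 µm at this width gives a ratio of about 0.70, which accounts for the shortfall.
4. Make the routine assembly checks. Inspect the ports for debris and the channel for intruding adhesive, then close the outlet and confirm that the chip holds a modest nitrogen pressure.
5. If the seal permits, raise the driving pressure drop by a factor of about 1.4. Otherwise, make a mold with true 40 µm ridges, then cast, dry, peel and tape as before.
6. Verify the corrected flow with a meter, and record the measured dimensions with the chip.

There is no reason to add heat-pressing here. It tends to make grooves somewhat shallower, which would reduce the flow further.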